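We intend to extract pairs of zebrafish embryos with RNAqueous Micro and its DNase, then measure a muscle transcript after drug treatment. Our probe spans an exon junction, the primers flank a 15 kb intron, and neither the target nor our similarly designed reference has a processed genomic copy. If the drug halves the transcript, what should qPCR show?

Relying on one cleanup step can be risky, because anything that survives it and is detected gets added to the answer. This kit does leave genomic DNA, even after redigestion, where the RNeasy Plus Micro column leaves only traces that take a multicopy repeat assay to see. With primers inside an exon, that could blunt a decrease.

But inflation requires a genomic template that your assay can read, and you have none. The intron is far too long to amplify in a qPCR cycle, and the probe's site exists only after splicing. Go ahead with your kit as planned, and expect the normalised Cq to rise by about one cycle.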